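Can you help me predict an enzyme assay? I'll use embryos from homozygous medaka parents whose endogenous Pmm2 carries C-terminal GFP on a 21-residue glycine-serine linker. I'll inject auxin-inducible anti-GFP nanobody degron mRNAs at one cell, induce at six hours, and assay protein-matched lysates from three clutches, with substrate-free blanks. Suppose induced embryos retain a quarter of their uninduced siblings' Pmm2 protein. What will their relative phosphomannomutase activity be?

I'm starting from the usual phosphomannomutase assay, which couples mannose-1-phosphate conversion to NADPH formation and is typically run on fibroblast or leukocyte extracts. It relies on total protein representing comparable amounts of tissue, on background being subtractable, and on Pmm2 supplying most of the activity. Medaka embryos differ in carrying a lot of yolk protein. That lowers activity per milligram, but siblings of the same stage should have much the same yolk share, so it drops out of the ratio. The substrate-free blanks remove NADPH formation from endogenous metabolites.

Could the GFP impair the enzyme? A flexible 21-residue linker gives it room, and homozygous fish that grow up and breed argue that this essential enzyme works. More decisively, both groups carry the same fusion. Even if the tag halved turnover, a quarter as many molecules would still give a quarter of the activity. Both groups also receive the nanobody, and any degradation without auxin is already included in the uninduced reference.

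Then I wonder about activity that the degron cannot reach. Eggs are loaded with maternal enzyme, but these mothers are homozygous, so that pool is tagged too. Pmm1 or phosphoglucomutase could contribute some substrate-dependent activity that the blanks would miss. If they supplied a tenth of the control rate, the ratio would rise from 25% to about 33%. They would need to supply a third to bring it to 50%, and I see no reason to expect that much in whole embryos.

With substrate, bisphosphate activator and coupling enzymes in excess, the initial rate should track the amount of Pmm2. I therefore predict about 25% of the uninduced siblings' activity, a fall of roughly three quarters, with any minor contribution from other enzymes nudging it slightly higher.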